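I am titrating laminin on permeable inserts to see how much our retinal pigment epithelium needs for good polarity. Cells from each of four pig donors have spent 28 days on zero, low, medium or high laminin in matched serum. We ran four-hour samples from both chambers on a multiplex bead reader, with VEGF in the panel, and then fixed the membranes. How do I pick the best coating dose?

Most people would rank doses by basal:apical VEGF, but four-hour ratios can be flat or inverted in polarized cells on coatings, making zero laminin look best. A bead reader cannot fix that, because the problem is already in the sample.

Cross-section your membranes and stain bestrophin-1, a basolateral protein. Divide each side's summed fluorescence by its signal area, then take basolateral over apical. Correct polarity scores above one. Choose the highest mean across donors, settling differences within donor variation by resistance, morphology and culture success. Keep VEGF as secondary evidence.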